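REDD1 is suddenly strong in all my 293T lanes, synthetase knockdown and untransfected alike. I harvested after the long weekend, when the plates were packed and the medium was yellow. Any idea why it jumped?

The overgrowth almost certainly did it. Packed 293Ts in spent medium become short of oxygen and nutrients, which induces REDD1 through HIF-1 and ATF4. Since the untransfected cells have it too, this blot can't tell you what the knockdown does.

Repeat with cells seeded to reach 60 to 80% confluence at harvest, and change the medium the day before, keeping volumes equal. Over a long weekend, seed roughly four to eight times fewer cells than for an overnight plate.

Run the overgrown lysate alongside as a positive control. REDD1 turns over quickly, so healthy controls should be back at baseline. If they stay high, test for mycoplasma and thaw a fresh vial. I'd also distrust any phospho-S6K results from that harvest, because REDD1 suppresses mTORC1.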